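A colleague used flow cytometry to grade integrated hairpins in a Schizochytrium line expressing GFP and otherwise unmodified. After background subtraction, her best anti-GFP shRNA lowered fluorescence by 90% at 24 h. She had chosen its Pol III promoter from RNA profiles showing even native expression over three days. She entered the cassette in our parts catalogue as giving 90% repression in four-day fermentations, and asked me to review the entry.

Replace the four-day figure with an estimate of roughly 70–75%, and list 90% as the 24 h reading only. Whether it is read by cytometer or by qPCR, hairpin silencing in Schizochytrium tends to slacken as the culture gets older. Even expression of the promoter's native RNA does not prevent this.

One possible explanation is that the cells have no RNA-dependent RNA polymerase to reinforce the signal. Introducing one wins back around 20% at 96 h, which serves as a stand-in for the loss. Taken as points, that gives 0.90 − 0.20 = 0.70. Taken as a proportion, it gives 0.90/1.2 = 0.75.

The size of this adjustment rests on thin evidence, and a good hairpin may slip much less. Catalogue users should check that their plans tolerate anything from 55% to 85%, a range based on judgement. Fluorescence also lags behind transcript changes. To settle the entry, she should measure GFP mRNA against the reporter parent at 24, 60 and 96 h in three independent transformants.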